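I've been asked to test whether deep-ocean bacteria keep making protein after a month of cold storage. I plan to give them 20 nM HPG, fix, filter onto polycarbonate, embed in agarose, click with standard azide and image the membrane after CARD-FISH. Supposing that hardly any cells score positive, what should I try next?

I'd start with the support that my reagent has to cross, since extensive surfaces can catch molecules through many weak contacts. Enzymes mounted on lignin can lose most of their activity, probably because the supposedly passive backbone grabs them.

My support is agarose. Adding it before the click roughly doubles background, possibly by holding dye, so I could mistake dim survivors for casualties of storage.

I'll keep spare wedges unembedded and click those with 5–10 µM picolyl azide, which finds about twice as many active cells. More copper won't substitute. After washing and drying I'll embed and hybridise, then transfer to 3% gelatine-coated slides for about a third of the background. I'll check cell recovery and reset my threshold so that under 2% of killed cells pass.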